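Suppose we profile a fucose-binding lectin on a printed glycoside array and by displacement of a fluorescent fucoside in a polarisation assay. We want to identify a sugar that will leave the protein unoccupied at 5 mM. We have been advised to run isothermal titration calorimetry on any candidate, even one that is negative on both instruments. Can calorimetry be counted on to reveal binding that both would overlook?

Yes. In the lectin PHL, calorimetry detects galactose binding that tethered-sugar and competition assays miss, although it is about as tight as fucose binding. How many lectins have such sites is unknown, but the case for measuring yours follows from what generates each signal.

1. For independent, equivalent sites, Kd = [empty sites][sugar]/[filled sites]. Rearranging gives the filled fraction, [sugar]/(Kd + [sugar]). This is the quantity you want to be small.

2. An array spot reports that equilibrium for sugar plus linker. If a pocket buries the attachment position, the spot stays dark whatever the free sugar's Kd.

3. Polarisation falls when the probe is displaced. A sugar filling a separate pocket can leave the probe in place, so this signal doesn't supply the Kd either.

4. The heat of an injection equals the moles of complex newly formed times the binding enthalpy, plus dilution heat. Neither a linker nor a probe enters that expression.

5. To isolate the binding term, match buffers and subtract a sugar-into-buffer run. Titrate fucose too, to show that the protein is active.

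6. Kd comes from how the heats shrink as sites fill, so finish severalfold above it. Begin with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar at 25°C, then adjust.

7. Weak curves may not determine the number of sites. Fix that number at several plausible values and check that Kd hardly changes.

8. A small enthalpy gives little heat even when sites fill. Repeat a flat run at another temperature, and take two flat runs to mean no detectable binding over the range covered.

Finally, put 5 mM into the first formula. A Kd of 1 mM would give about 83% occupancy. Reject any candidate with appreciable occupancy, and choose one whose occupancy is negligible or whose titrations both stay flat well beyond 5 mM.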